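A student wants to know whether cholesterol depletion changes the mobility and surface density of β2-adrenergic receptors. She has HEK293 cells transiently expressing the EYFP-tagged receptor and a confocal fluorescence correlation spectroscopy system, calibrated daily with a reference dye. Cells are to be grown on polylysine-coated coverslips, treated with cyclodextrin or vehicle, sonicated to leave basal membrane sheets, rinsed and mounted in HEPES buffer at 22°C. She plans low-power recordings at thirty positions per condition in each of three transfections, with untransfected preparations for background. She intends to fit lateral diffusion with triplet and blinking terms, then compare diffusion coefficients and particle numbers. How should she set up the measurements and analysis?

A receptor diffusing at about 0.1 µm²/s takes roughly 120 ms to cross a focus of 0.22 µm radius. Triplet relaxation and most EYFP blinking occupy microseconds to a millisecond or so, and should separate cleanly from diffusion. Densities of 100 to 1,000 receptors per µm² put about 15 to 150 in the focus, which is workable, and sonication removes most intracellular fluorescence. A minute of recording covers some 500 transits, enough when thirty positions are combined.

Photobleaching is much less comfortably separated. Even 1 µW at the sample gives around 1 kW/cm², exciting EYFP up to a million times per second. If it survives a few tens of thousands of excitations, it lasts only tens of milliseconds. These figures could be off severalfold, but there is a real risk that receptors go dark before leaving the focus. The fit would then report faster diffusion and fewer particles while still looking respectable. Slower receptors would suffer more, so a true slowing after cyclodextrin could appear partly as a loss of density. The reference dye crosses too quickly to reveal this, and a blinking term does not correct it.

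Transient expression also varies far more between cells than brief cholesterol depletion is likely to shift it. Particle numbers will therefore resolve only large changes, and a fall could reflect clustering if brightness per particle rises with it.

The preparation and model can stay, with the laser setting chosen from a power series on both treated and vehicle sheets, spanning roughly 0.02 to 1 µW at fresh positions. The working power should lie where diffusion time and background-corrected particle number stop depending on illumination. If the signal fails before that plateau, both quantities should be measured at three powers and extrapolated to zero. Recordings of about a minute on separate sheets can then be compared within each transfection, with the three transfections as the replicates.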